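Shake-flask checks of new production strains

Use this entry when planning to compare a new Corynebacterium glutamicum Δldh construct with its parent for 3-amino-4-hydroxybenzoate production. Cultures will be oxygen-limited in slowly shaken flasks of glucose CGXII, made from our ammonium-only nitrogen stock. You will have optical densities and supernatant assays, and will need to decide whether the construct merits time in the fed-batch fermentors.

1. Do not reject the construct for poor growth. In oxygen-limited, urea-free CGXII, Δldh grows poorly yet outproduces its parent.
2. Set up both strains with and without urea, in replicate. Urea improves the mutant's growth, for unknown reasons. The evidence covers one strain in a lysine-producing background, so check your construct in your flasks. Compare doses, since no best dose is established.
3. Match flask type, closure, fill volume and shaking, because these set oxygen supply. Monitor pH, which flasks do not control.
4. Measure biomass, titre and by-products. Urea's own effect on production is not established, and product per biomass alone can flatter a poor grower.
5. If urea improves mutant growth without costing titre, give it to both strains in fed-batch, where the mutant can then keep pace early on. Equal gains mean a general medium improvement. If it does nothing, seek another limit, but keep a slow grower with good titre.
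6. Measure by-products again in fed-batch, since the acid profile changes. Choose the strain on fed-batch titre and yield in the same medium.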